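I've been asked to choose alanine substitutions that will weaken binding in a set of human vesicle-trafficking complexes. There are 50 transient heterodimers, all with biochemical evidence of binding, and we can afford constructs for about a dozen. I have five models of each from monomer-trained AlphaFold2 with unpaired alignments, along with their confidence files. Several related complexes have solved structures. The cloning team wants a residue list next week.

The residue list depends on the poses. If I read contacts from a misdocked model, we'll mutate an irrelevant surface, so my first decision is which models to believe.

Mean pLDDT won't tell me, because wrong models usually have well-folded chains. Interface pLDDT is only marginally better than pTM, and comes close to interface energy only for highly accurate models. Energy is better at recovering the moderately accurate ones too, probably because misdocked chains often make so little contact. It will be my main filter.

1. I'll relax all 250 models with Rosetta FastRelax so that clashes don't control the scores. Backbone and side chains stay constrained to their starting coordinates, with ramping off. I'll include input side chains and extra rotamers (-ex1, -ex2), and permit hydrogen optimisation and His/Asn/Gln flips.
2. I'll run InterfaceAnalyzer with REF15 and order the pool by cross-interface binding energy, lowest first. About −16 Rosetta units or lower counts as probably correct.
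3. For support, I'll average pLDDT over residues within 4 Å of the partner, entering zero if nothing touches. A value above about 84, or pTM above 0.8, strengthens the case. Models passing both energy and confidence get priority, but middling confidence alone won't exclude one.
4. Other labs have had mixed results, and energy shifts with interface size and relaxation protocol. I'll therefore process the solved relatives identically, compare energy with confidence, choose cutoffs maximising sensitivity plus specificity, and bootstrap by complex. I'll also check that energy beats interface area once contactless models are removed.
5. From the accepted models, I'll pick residues buried by the partner but exposed in the isolated chain, to limit damage to folding.

This filter isn't established for ranking one pair's models, so where accepted poses disagree, I'll choose substitutions that distinguish them. Pairs with no accepted model remain known binders whose pose we don't yet have.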